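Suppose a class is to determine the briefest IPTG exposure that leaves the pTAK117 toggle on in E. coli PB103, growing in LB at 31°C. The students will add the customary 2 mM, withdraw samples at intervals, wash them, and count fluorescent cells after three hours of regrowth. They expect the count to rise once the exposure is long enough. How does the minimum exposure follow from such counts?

Taking the earliest positive sample can overestimate the minimum more than twofold. Each count gives a fraction, F = cells on / cells scored, which depends on concentration c and duration t. Assuming F rises with t, the minimum is where F(c, t) first reaches a chosen target, so it too depends on c. For a target of one quarter, 30 minutes fails at 2 mM but passes at 10 mM, where roughly a third to a half switch. Therefore cross 2, 5, 10 and 20 mM with 15, 30 and 60 minutes, and state each minimum with its concentration.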